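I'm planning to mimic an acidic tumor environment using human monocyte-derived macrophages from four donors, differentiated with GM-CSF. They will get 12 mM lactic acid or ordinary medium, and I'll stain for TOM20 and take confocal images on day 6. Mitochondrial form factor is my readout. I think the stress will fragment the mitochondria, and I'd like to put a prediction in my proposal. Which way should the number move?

Your control cells are GM-CSF macrophages, whose mitochondria already look like dots. Form factor, perimeter²/(4π × area), will start near its minimum of 1, leaving almost no room for the fall usually expected from fragmentation.

A rise is the better bet. At 10 mM and pH 6.5, lactic acid gives these cells a higher confocal form factor on day 5, yet smaller mitochondrial profiles by electron microscopy on day 3. Budding during fission might explain that, but with different days and methods, so might early fragmentation followed by real elongation. The score cannot choose: a rod three times as long as it is wide and a circle touching a bud a quarter of its diameter both give about 1.5.

I would plan the work this way.

1. Confirm that each donor's controls score near 1.
2. Measure object length and area in your day 6 images, and compare them with day 6 controls.
3. Hide the condition labels and examine the high scorers. Longer, smooth tubules favor elongation, while small budded or dumbbell forms among smaller fragments favor fission.
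4. Vary the threshold. Clumps that come apart suggest optical merging, although thin bud necks can also split.
5. If that leaves the answer open, try live imaging or electron microscopy, also on day 6. On micrographs, compare the mean and distribution of maximum Feret diameter, the greatest distance across each profile. Smaller profiles fit fragmentation, but can also reflect thinner tubules or loss of large mitochondria.

In the proposal, predict that the mitochondria will become less circular, and make same-day size and raw shape your test of fragmentation.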